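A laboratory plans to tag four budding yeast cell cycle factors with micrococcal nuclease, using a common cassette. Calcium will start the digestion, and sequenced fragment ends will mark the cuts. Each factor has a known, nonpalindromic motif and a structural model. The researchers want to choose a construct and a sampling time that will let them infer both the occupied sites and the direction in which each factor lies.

Begin with one bound molecule. Let d be the distance from its last rigidly held residue to accessible DNA. Let R be the combined reach of any flexible tail, the linker and the enzyme. Cutting requires roughly R ≥ d.

If a tail dominates R, shortening the linker barely changes the pattern. If d is large, shortening can make R < d, and cutting stops. A common cassette must accommodate the largest d, so choose about 33 residues, including an internal 3×FLAG, over eight. This model is plausible but unproven, so test shorter versions only beside the long one.

Next, distinguish the flanks. One-sided cutting requires d(near) ≤ R < d(far). The attachment point sets those distances, so seek direction by tagging the terminus closest to DNA. Symmetric cuts may simply mean that both flanks are reachable.

Finally, tethered cuts appear quickly, whereas background accumulates. Sample at about 30 seconds, and validate late, poor-motif peaks separately. At each base, calculate S = end count × genome size / mapped fragments. Average S(fusion) − S(free nuclease) over strand-aligned 100 bp windows at strong motifs, then compare flanks.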